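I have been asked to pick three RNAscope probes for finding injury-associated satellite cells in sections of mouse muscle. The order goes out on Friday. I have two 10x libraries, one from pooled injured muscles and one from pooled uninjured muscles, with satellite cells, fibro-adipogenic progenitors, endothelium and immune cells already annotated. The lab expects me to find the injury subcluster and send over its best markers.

If I simply sent the top three markers, we might buy probes for a difference that exists only in the libraries. Cmss1 and Cdk8 can run high across one mouse library, pull its cells together in PCA, and then appear as that cluster's markers. Cdk8 would even sound plausible in regenerating muscle.

I will therefore start with all the cells and compare injured against uninjured within each lineage. Anything changing more than twofold in the same direction everywhere goes on a review list. I will keep a recognizable inflammatory program, but a handful of unrelated genes shared by endothelium, immune cells and muscle progenitors is suspect.

Those suspects will come out of the satellite cell variable features before PCA, together with Cmss1, Cdk8, Gm42418, Malat1 and my routine exclusions. Their counts can stay, but none gets a probe. The case against these genes is only observational, so I will compare clustering with and without them and choose markers from a state that persists. With one library per condition, my three picks remain candidates.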